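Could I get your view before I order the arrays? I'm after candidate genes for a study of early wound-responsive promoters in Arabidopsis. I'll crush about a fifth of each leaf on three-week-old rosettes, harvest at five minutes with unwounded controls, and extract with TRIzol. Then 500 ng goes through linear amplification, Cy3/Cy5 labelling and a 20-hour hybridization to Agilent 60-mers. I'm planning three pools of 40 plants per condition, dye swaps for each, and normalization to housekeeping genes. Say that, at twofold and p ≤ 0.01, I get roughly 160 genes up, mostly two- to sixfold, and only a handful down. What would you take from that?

Five minutes is short, but it is enough for rapidly activated plant genes to accumulate transcripts. A mostly upward response also makes sense, because a scarce transcript can double quickly, whereas halving one requires very fast decay.

I did consider whether amplification, labelling and hybridization could distort these modest changes. Sequence-dependent biases affect the same transcript in both samples and largely cancel in the ratio, and your dye swaps handle dye preference. To create this list, a bias would have to follow wounding through all three pools and both dye orientations, which is unlikely. Arrays can compress ratios and shuffle close rankings, but that matters little when choosing candidates.

A shift in the housekeeping genes is also unlikely to explain it. They should barely move in five minutes, and a substantial normalization error would visibly displace the bulk of the genes.

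I would take the roughly 160 genes as a credible set of rapid wound-responsive candidates, with induction dominating at this time, and I'd order the arrays. Confirm your favourites by RT-qPCR, then look for shared promoter motifs. Reporter fusions will establish which increases are driven by the promoter, since the arrays measure transcript abundance.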